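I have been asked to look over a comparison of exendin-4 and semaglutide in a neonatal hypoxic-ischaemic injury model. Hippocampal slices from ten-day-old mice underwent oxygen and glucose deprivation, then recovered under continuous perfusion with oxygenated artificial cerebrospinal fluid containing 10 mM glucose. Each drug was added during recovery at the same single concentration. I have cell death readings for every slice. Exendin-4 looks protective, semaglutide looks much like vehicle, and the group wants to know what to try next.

In living injured pups, this pattern would send me to the glucose meter, because semaglutide can cause prolonged hypoglycaemia that probably hides its benefit. That requires an animal whose blood sugar the drug can lower. These slices only met the drug in a bath whose glucose is fixed by perfusion, so extra glucose arms would answer nothing. I will read the result as no detectable protection at this concentration. Next I will check the confidence interval, treating the donor pup as the unit, and run ordinary concentration-response curves for both drugs.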